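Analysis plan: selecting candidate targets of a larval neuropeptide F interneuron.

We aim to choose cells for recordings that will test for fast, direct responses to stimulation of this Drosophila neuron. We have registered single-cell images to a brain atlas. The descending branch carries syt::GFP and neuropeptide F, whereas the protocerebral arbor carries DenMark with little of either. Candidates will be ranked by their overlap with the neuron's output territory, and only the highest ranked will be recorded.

The syt::GFP signal appears only where the peptide does, so it may outline dense-core vesicle stores. Fast transmission depends on small clear vesicles, which could lie elsewhere. Defining output territory from this signal, however bright, could discard the very partners we want.

We will therefore image nsyb::GFP with peptide immunostaining before ranking any cell. We will build separate masks for input, peptide release and candidate synaptic output. Punctate nsyb::GFP without peptide will place a DenMark-positive region in both the input and synaptic masks. The protocerebral arbor will be excluded from the synaptic mask only if both vesicle reporters are negative. Until then, its neighbors remain eligible.

Because reporter selectivity has been inferred in only one cell class, regions added this way will undergo serial-section immunogold electron microscopy. Confirmation will require clustered clear vesicles or a dense bar apposed to a postsynaptic thickening. We will not weight regions by these synapse counts, since peptide-based identification overlooks many peptide-poor profiles.

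Candidates will then be ranked against the synaptic mask, with the recordings testing whether overlap reflects a connection.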